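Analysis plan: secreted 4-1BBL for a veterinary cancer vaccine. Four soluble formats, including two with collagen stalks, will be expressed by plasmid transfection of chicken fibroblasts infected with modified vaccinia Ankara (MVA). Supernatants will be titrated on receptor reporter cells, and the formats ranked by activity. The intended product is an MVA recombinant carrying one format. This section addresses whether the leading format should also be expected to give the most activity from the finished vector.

Expected outcome. The screen should identify formats that activate the receptor, but its order will be treated as provisional. With Copenhagen vaccinia in HeLa cells, surfactant protein D fusions to CD40L containing the 12-repeat collagen segment G79–P114 lead such a screen, then fall well behind a collagen-free linker design as viruses because they yield less protein. An anti-PDL1 single-domain antibody fused to CD40L retains its activity from a virus, so the loss is not universal. For our vector, cells and ligand, reversal is a risk to check, and we predict no automatic advantage for collagen-free formats.

Primary comparison. The leading format and one structurally different runner-up will both be made as recombinants. Identically seeded fibroblasts will receive equal infectious doses and be harvested together from equal medium volumes. The endpoint will be activity per volume of supernatant. It will not be normalised to fusion protein, since that would conceal a yield deficit. Immunoblots and virus titres will be reported alongside it.

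Decision rule. If the two rankings disagree, the format that performs better as a recombinant will be selected.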